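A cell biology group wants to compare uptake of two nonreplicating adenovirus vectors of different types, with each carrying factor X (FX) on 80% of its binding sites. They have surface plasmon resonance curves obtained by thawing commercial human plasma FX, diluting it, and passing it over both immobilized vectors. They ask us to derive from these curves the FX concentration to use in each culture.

First inactivate any factor Xa in the FX with 125 µM GGACK for 30 minutes on ice, and remeasure both vectors. The need follows from how the curves arise.

With FX at concentration C and surface capacity Rmax, the response obeys dR/dt = kon·C·(Rmax − R) − koff·R. At equilibrium, occupancy is C/(C + KD), where KD = koff/kon. Thus 80% occupancy requires free FX at 4KD, and any proportional error in KD passes straight into that concentration.

This assumes that the injected material only binds. Plasma FX, however, can contain active Xa, which disturbs measurements on certain adenovirus types, possibly by cleaving capsid proteins. A type-specific error cannot be expected to cancel through sharing a stock. GGACK covalently blocks the protease site while leaving the hexon-binding Gla domain of FX available.

To obtain a known C in matched buffer, dialyze treated FX and vectors separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, which also removes free inhibitor. The stock concentration in µM is then 17 × A280/1.16 for a 1 cm path. Supplement fresh buffer with 0.1% BSA and 0.05% polysorbate 20 for running.

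Load fresh surfaces as lightly as practical, within about 300–5,000 response units. Inject four or more concentrations bracketing a pilot KD, one in duplicate, at 50 µL/min, prolonging one dissociation if binding is tight. Regenerate for two minutes with 3 mM EDTA replacing the divalent cations, and re-equilibrate for one minute. Subtract reference and blank signals and fit the 1:1 equation globally. Calculate 4KD only if it fits.

The Xa effect is a practical observation of unknown size and direction, so the old constants cannot be corrected algebraically. To estimate it, compare treated and mock-treated FX on separate new surfaces.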